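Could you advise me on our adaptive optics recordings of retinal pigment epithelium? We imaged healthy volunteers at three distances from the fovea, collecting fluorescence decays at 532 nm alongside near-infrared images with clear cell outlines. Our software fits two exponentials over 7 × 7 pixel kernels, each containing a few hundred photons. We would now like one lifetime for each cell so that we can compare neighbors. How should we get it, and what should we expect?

Fit each cell's combined photons, and expect longer mean lifetimes than your current maps show. Kernels may contain too few late arrivals to capture the slow decay, although this cause is unproven. Both analyses can pass the usual fit checks and still disagree.

Draw the mask on the near-infrared image and register the green-excited channel using vessels. Add the raw histograms inside each complete cell, leaving out a one-pixel rim. Require 300 photons, fit two exponentials by maximum likelihood, and report the amplitude-weighted mean lifetime. Use this procedure at all three locations.

Experience elsewhere is mixed, so establish your own offset by subtracting each cell's average kernel lifetime from its pooled value. It may change with counts or fitting method. Subsample the pooled photons to kernel levels to see whether lifetimes drop, then try Bayesian fitting on the same histograms.

Compare neighbors with phasors, because single-cell amplitudes and component lifetimes remain poorly repeatable. For a histogram h(t) and laser repetition rate f, these are g = Σh(t)cos(2πft)/Σh(t) and s = Σh(t)sin(2πft)/Σh(t).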